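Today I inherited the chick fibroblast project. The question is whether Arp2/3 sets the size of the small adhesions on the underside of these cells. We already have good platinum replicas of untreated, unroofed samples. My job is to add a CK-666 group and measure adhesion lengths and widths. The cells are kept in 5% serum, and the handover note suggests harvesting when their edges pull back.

Retracting edges won't tell me what happened at adhesions. In mammalian cells, 2–10% serum lets lots of branched actin outlast CK-666, so I could miss a real effect. I don't know that chick cells behave likewise, and I'll have to check.

If they tolerate it, I'll use 0.1% serum for around 18 hours and throughout a further 4 hours with 200 µM drug. DMSO partners get identical starvation, which might itself alter adhesions. Then I'll score adhesions for adjoining branched networks in both sets of replicas. Unchanged dimensions mean little unless those networks have mostly gone.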